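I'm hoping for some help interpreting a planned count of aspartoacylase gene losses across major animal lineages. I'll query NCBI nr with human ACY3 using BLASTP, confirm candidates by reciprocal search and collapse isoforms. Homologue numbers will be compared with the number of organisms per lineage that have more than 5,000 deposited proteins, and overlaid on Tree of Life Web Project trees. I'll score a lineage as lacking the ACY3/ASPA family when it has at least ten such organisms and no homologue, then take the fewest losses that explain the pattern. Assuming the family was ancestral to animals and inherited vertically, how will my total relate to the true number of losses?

Let's follow a real loss through to our tally. First it has to appear as an absence in the database, and we might worry that 5,000 proteins admits incomplete proteomes and creates false absences. But we require at least ten organisms with no hit. Even if each had only a 50% chance of recording a gene that it carries, all ten would miss it roughly once in a thousand times, assuming independent omissions. The cutoff mainly changes which lineages we can score, and is unlikely to invent many losses.

A shared search failure could defeat that protection, for example if a whole lineage's sequences had diverged beyond detection. For a conserved enzyme of about 300 residues, that should be uncommon. We do need to search by lineage so that hit limits don't truncate the results, and accept either ASPA or ACY3 as the reciprocal match. A profile search and TBLASTN can check the apparent absences.

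The larger effect comes when we reduce organisms to lineages. One retained homologue makes a whole lineage positive, hiding every loss within it. Lineages with fewer than ten qualifying organisms cannot be scored as lacking the family, and loss of one paralogue is invisible while another remains. Parsimony then merges independent losses in sister lineages into one ancestral event. All of these lower the count, and they probably far outweigh the occasional false absence.

Provided that the absences and branching order are right, our total is a lower bound on the true number of losses, and probably a substantial underestimate. We should report it as “at least N losses of the family among the scored lineages”, treating poorly sampled lineages as unknown and checking the relevant branches against a current phylogeny, since the Tree of Life Web Project trees are dated.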